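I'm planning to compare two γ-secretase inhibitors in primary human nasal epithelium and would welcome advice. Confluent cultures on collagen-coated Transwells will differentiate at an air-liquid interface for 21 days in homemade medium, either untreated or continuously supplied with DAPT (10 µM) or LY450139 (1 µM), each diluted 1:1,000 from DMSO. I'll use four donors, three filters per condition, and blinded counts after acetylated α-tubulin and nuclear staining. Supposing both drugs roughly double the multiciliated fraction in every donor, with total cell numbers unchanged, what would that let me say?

You could say that continuous treatment with either inhibitor roughly doubles multiciliated differentiation in these nasal cultures, consistently across four donors. That is the expected result of reducing Notch signalling.

Notch needs γ-secretase cleavage to signal, and in airway epithelium it steers progenitors towards secretory fates and away from ciliated ones. Both of your concentrations are reasonable for blocking that cleavage. Getting the same response from two distinct compounds makes an off-target action peculiar to either one unlikely. Because total cell numbers are unchanged, the larger fraction also means more multiciliated cells per filter, so it cannot simply reflect the loss of other cells from the denominator.

Both drug groups receive DMSO while the untreated group does not, so their agreement cannot itself exclude a solvent effect. However, your dilution gives only 0.1%, which airway cultures generally tolerate well, even with prolonged feeding. Solvent effects on differentiation are mainly a concern at around ten times that level. To explain your result, this small amount would have to double ciliation in every donor, which is implausible beside the well-established effect of Notch inhibition. Adding 0.1% DMSO to the control medium is easy and conventional, but I would not expect it to change your conclusion.

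For the analysis, average the three filters within each donor and condition, then make paired comparisons with four biological replicates. Show each donor's values and report the fold change with its confidence interval.

As for comparing the drugs, you could say that 1 µM LY450139 and 10 µM DAPT produced similar effects. Both may be near their maximum response, so ranking potency would take a dilution series. A fair summary would be: "Both γ-secretase inhibitors approximately doubled the proportion of multiciliated cells without altering total cell number, consistent with relief of Notch-mediated suppression of the ciliated fate."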